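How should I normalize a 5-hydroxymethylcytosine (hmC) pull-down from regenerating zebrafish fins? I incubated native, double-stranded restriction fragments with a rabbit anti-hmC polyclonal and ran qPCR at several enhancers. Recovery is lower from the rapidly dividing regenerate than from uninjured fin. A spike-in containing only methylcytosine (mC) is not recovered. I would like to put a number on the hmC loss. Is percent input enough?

Percent input cannot yet tell you how much hmC was lost. Replication places new, unmodified C across from existing hmC at a CpG. An antibody can miss that hmC/C arrangement almost entirely, even at high concentration, while binding hmC/mC and hmC/hmC. Dividing tissue could thus lose more signal than hmC. Your spike-in would look fine either way, because mC may promote binding to hmC while attracting little antibody alone.

Get your number from a fresh pull-down on fully denatured fragments. Run IgG in parallel, then calculate percent input. You will be surveying hmC without learning what it was paired with.

This preference has been described for just one polyclonal on synthetic DNA, so test yours before reusing the native data. Prepare matched, labelled single-CpG duplexes with hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C, keeping the unlabelled strand in excess. Titrate antibody and measure shifted/(shifted + free) on a cold native gel. If hmC/C lags well behind hmC/mC while mC/mC stays unbound, your native measurements may mix changes in amount with changes in pairing.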